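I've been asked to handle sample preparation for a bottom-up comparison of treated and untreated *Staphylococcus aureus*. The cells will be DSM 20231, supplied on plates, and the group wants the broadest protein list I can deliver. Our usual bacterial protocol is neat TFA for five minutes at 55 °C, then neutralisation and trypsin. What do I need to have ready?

I should book the bead mill and lyse these cells by bead-beating. SDS, urea or deoxycholate would each serve, and I'll take urea. Our usual acid protocol would leave me with around one peptide identification for every three I could have had from plate cultures of this strain. It would also give me no warning, since it leaves no detectable survivors and a fairly ordinary protein reading.

I need PBS for washing, 500 µL of buffered 8 M urea per sample, and 0.1 mm silica beads. There is no heating step with urea. The mill should be programmed for three rounds of 45 seconds at 6.5 m/s, separated by 90-second breaks. Five minutes at 10,000 × g will then give me a supernatant to work from, and I'll need spare agar to confirm inactivation.

Magnetic SP3 beads go on the list too. For lysates like these, they generally leave fewer missed cleavages than digestion in a gel or in solution. I'll put treated and untreated cells through this same preparation from the first batch onward.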